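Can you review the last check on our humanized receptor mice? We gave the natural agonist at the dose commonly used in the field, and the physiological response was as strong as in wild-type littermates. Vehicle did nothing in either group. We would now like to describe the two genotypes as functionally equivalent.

Equal responses can occur because customary doses drive both sensitive and insensitive receptors to the maximum effect. Find the lowest reliably active dose in littermates using three- to fivefold steps. Compare genotypes with vehicle, that dose and fivefold more of the same ligand, testing the genotype-by-dose interaction. A gap that closes at the higher dose indicates reduced sensitivity. The window can be narrow: for humanized MC4R, roughly 40 pmol of intracerebroventricular α-MSH can reveal what 200 pmol conceals. That estimate is tentative and specific to MC4R, so titrate your own receptor.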